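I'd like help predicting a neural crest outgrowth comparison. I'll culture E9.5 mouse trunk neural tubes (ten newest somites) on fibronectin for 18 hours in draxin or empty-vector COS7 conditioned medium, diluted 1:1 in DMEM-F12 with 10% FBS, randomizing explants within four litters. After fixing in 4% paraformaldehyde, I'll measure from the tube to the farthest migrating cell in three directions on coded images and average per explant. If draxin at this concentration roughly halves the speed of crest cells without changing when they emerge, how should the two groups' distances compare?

The distance reached by a leading crest cell is approximately its outward speed multiplied by the time since emergence. With emergence unchanged, halving speed should halve distance, provided the culture and measurement add no large offset.

The medium does more than deliver draxin. COS7 cells deplete nutrients and secrete other factors, while serum supplies growth factors and adhesive proteins that join the fibronectin coat. However, both groups receive these in the same dilution, and the fresh medium replenishes nutrients. They would have to nearly stop control migration to hide the effect, which is unlikely on fibronectin over 18 hours. Any binding of draxin to serum or the surface is already included in its stated effect at this concentration.

Fibronectin also lets the neural tube flatten and spread, moving the edge from which distance is measured. This would matter if the edge advanced by a sizeable fraction of the outgrowth, but crest cells typically travel a few hundred micrometres, as a rough estimate, well beyond the compact tube. Paraformaldehyde causes only slight shrinkage of attached cells and leaves their positions essentially intact. Neither should shift the ratio much.

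The draxin explants should therefore show roughly half the control distance, for example about 150 µm if controls reach 300 µm. Taking the farthest cell in three directions measures the leading front rather than the average cell, but that front should scale with speed in much the same way.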